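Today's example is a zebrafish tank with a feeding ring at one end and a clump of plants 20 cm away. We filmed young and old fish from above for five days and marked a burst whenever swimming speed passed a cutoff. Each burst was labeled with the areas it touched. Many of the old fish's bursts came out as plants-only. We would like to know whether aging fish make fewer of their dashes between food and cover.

Think about how a fish swims. It gathers speed, peaks and glides, and your cutoff keeps only the peak. An old fish that barely beats the cutoff could cross the whole tank and leave you two centimeters of track among the plants.

So, before you interpret those labels, merge fragments of the same movement, then take the track from one second before each burst to one second after it. Label that stretch again as plants, ring, both or neither. Keep the original bursts for counts, speeds and durations.

Fit each set of labels with a multinomial model containing age, day and their interaction, giving each fish its own intercept and day slope. Report predicted probabilities from both. If the plants-only gap closes, age may be changing where fish swim fast along the same route.

One second is only a starting guess. Check on video when the glide ends, and try half and double. Any longer track touches more areas, so compare equally long stretches without bursts, matched for fish and starting area.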